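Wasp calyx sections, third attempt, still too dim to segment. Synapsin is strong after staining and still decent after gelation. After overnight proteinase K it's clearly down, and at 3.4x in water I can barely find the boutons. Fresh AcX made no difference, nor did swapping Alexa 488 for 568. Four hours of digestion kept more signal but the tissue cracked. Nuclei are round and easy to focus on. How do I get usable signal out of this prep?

Keep the overnight digestion and stain for synapsin a second time before expanding. The protease is probably cutting dye-bearing antibody fragments free, and 3.4x expansion dilutes what remains about 40-fold. That fits with new AcX and a different dye doing nothing, and the cracking shows you can't simply digest less. Digested insect brain can still bind fresh antibody, probably through surviving epitopes or retained primary fragments.

Stain and gel as usual, digest in 8 U/ml proteinase K at room temperature, and wash well in PBS. Repeat your original primary incubation, typically 1:50 in PBS with 0.2% Triton and 2% goat serum for two days at 4 °C. Wash, add secondary at 1:250 in PBS with 1% goat serum for two days at 4 °C, then wash and expand. The gain is uncertain, so compare with once-stained and no-primary gels at identical settings and depths.

If that falls short, stain with synapsin and a biotinylated secondary before AcX, then gel, digest and wash well. Add fluorescent streptavidin at about 2 to 5 µg/ml overnight in PBS, so the dyes never meet the protease. Include a no-primary control, as insect brain contains endogenous biotin, and block that before staining if needed.

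Alternatively, replace proteinase K with heat and SDS. Anchor and gel unstained sections, then denature in 200 mM SDS, 200 mM NaCl and 50 mM Tris at pH 9, starting with an hour at 95 °C. Wash thoroughly in PBS with 0.1% Triton, since leftover SDS ruins staining. Give the primary two days at about twice your usual concentration and the secondary overnight, then expand. Remove all cuticle before gelling, and if the tissue cracks, denature for longer. Try a spare section first, because the epitope may not survive.

The gels you already have can go back into PBS for restaining, or simply for imaging. They will shrink to roughly 2x, making the label about five times more concentrated, which may be enough for boutons as large as those in the calyx. Use a high NA water objective, open the pinhole to 1.5 to 2 Airy units and avoid unnecessarily small pixels. Remeasure the expansion factor before reporting any sizes.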